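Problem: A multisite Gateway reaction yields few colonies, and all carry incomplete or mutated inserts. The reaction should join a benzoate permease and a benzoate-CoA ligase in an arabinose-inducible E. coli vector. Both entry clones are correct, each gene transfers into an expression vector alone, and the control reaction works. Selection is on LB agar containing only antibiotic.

Repeating the reaction and screening more colonies is the usual response, but it cannot help much if correct clones fail to grow. Leaky expression and trace aromatics from yeast extract may trap the cell's CoA as benzoyl-CoA.

Add an enzyme that releases CoA, such as biphenyl synthase, to the same plasmid in the same reaction. Even a slow one may match this tiny flux, so the longer insert can be easier to clone. Confirm uptake and activation afterward. The mechanism is inferred, and comparing recovery on defined and rich media helps test it.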